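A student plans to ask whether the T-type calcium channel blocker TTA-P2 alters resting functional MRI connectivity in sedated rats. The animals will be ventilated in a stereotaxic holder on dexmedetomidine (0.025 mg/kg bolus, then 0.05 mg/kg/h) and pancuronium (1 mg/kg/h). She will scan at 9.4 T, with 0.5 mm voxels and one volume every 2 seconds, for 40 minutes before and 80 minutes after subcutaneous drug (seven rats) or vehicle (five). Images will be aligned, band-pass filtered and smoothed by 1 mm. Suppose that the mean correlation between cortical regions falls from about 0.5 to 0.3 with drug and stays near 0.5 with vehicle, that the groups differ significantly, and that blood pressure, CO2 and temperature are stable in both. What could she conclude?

She could conclude that TTA-P2 reduces resting BOLD connectivity between cortical regions in rats under this sedation.

The vehicle group shares the injection, the two hours of scanning and the accumulating exposure to dexmedetomidine, yet its correlations hold near 0.5. Those factors therefore do not explain the fall to 0.3. Stable blood pressure, CO2 and temperature also make a general physiological disturbance an unlikely cause.

Head movement deserves a thought in any connectivity study, because it can make distant voxels change together. To produce this result, it would have to be large enough to account for a substantial part of the correlation, and then change after drug but not after vehicle. These rats are fixed in a holder and continuously paralysed with pancuronium, so they cannot fidget more or less as the drug takes effect. Any movement left over from ventilation should be a small fraction of a 0.5 mm voxel and similar in both groups, while alignment and filtering deal with slow drift. Movement is not a credible explanation here.

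The result supports a role for T-type calcium channels in sustaining coordinated cortical fluctuations, which fits their part in thalamocortical rhythms. Since the drug was given systemically, the experiment does not locate where it acts, but she can report with confidence that it lowered mean cortical correlation by about 0.2 relative to vehicle.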